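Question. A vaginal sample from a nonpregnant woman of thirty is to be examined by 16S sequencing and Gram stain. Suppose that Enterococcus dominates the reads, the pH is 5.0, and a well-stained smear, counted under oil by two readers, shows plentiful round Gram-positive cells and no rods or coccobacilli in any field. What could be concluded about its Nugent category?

Model answer. The dominant organism is one that the score was not designed for, which makes predictions from sequence unreliable. Communities dominated by Enterococcus or Staphylococcus most often receive 0–3, although converting their reads into points suggests 4–6. Whatever the unknown cause, a score below 4 requires some cells to be counted as Lactobacillus-like rods.

Here the slide has been counted directly, and there are none. Nothing needs inferring from read proportions, so the standard rules apply. Absent Lactobacillus morphotypes earn four points. Absent Gardnerella-like and Bacteroides-like forms earn zero, as do absent curved rods, and the cocci are unscored. The total is 4, and the smear should be reported as intermediate.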